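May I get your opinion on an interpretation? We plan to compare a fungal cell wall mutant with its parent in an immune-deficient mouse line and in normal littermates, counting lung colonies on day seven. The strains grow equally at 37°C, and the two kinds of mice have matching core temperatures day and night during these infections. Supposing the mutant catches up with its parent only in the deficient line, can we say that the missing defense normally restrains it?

Yes, use the usual immune interpretation. Rescue becomes ambiguous when the intervention also cools the animals, as cyclophosphamide does by about 1°C, because a mutant that thrives at 37°C may fail near the nightly peak of almost 38°C. Your groups share the same temperatures around the clock, so cooling cannot explain a difference between them.

Within each mouse line, subtract mean log10 mutant burden from mean log10 parent burden. Take a clearly smaller gap in the deficient mice as evidence that the missing defense helps control the mutant.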